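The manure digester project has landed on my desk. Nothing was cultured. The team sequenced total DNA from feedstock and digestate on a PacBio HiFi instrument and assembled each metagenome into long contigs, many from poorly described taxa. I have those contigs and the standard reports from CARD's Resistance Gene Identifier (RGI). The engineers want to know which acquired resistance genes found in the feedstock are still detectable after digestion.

My answer will rest on absences, so I need to know what an empty row means. Accurate long reads do not change how RGI scores a protein. A few real substitutions can leave a whole gene under its bitscore cutoff, where it is labelled Loose and omitted. If that variant dominates the digestate, I could wrongly credit the digester with removing the gene.

I will repeat `rgi main` on both sets with `--include_loose`. For protein homolog models, I will ignore the category and start from 80% identity or better and 80–120% of reference length, checking that most of the reference aligns. Those values have not been validated, so I will look for a gap in the sorted identities and inspect borderline cases, especially scores just short of `Pass_Bitscore`.

The same contigs will go through ResFinder with inexact matches retained. Intact genes found by both count as present, and I will align disputed ones myself. Everything else is "not detected", with versions and thresholds stated, bearing in mind that rare genes may never have assembled.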